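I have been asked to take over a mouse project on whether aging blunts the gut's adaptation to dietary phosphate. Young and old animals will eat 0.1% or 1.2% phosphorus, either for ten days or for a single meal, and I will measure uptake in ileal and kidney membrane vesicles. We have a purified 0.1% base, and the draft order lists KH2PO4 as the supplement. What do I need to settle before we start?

First, I must give the diets the same pH by blending dibasic and monobasic salts. KH2PO4 alone would add 355 mmol of phosphate per kilogram, and about 80% of it releases a proton at blood pH. That is roughly 280 mmol of acid, which a chloride salt control would not supply. An apparent age difference could then reflect how old mice handle acid.

The dibasic molar fraction is 1/(1 + 10^(pKa − pH)), or about 0.61 for pH 7.2 and an effective pKa of 7. I will start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Then I will slurry every finished diet identically in water, including the base, and adjust until the readings agree.

That blend supplies nearly 2% potassium, so I need to calculate and balance both potassium and sodium. I will also check urine pH and blood bicarbonate, since equal food pH does not guarantee equal acid load.

Feeding hours and the delay before sampling must match across groups, because schedule can alter the response and a long fast can erase plasma differences while transport differences persist. On the switch day I will weigh the food and calculate phosphorus eaten, since animals may eat much more of the low diet.

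High phosphate should lower renal uptake and raise urinary phosphate, and I will confirm both. I will measure transport itself, as transporter abundance may not follow it. My vesicles will say nothing about paracellular absorption.

In rats, the intestinal rise seen on acidic diets was not reproduced on matched ones. That evidence is slim, other labs' results are mixed, and mice may differ. If uptake rises, I will compare low, acidic high and matched high diets together, with cations controlled. A rise on both high diets supports phosphate, while a rise on only the acidic one implicates the formulation. Until then, I will name the salt and report a diet effect.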